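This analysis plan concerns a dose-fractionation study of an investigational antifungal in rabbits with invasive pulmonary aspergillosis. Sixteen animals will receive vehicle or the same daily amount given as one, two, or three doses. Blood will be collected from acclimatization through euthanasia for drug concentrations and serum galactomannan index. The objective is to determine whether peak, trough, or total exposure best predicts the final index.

Baseline galactomannan results will be read before allocation and inoculation, while rabbits can still be replaced. Uninfected animals can remain strongly positive, imitating treatment failure. Subtraction corrects this unreliably, and discovering it afterward would shrink already small groups.

Sera will therefore be assayed before catheter surgery and again within a day before inoculation. The prespecified cutoff will start from 0.5, checked against local uninfected animals. Rabbits confirmed positive on fresh serum will be replaced. Because prevalence is poorly established, the first batch will determine reserve numbers. Only post-inoculation samples will await blinded batch testing.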